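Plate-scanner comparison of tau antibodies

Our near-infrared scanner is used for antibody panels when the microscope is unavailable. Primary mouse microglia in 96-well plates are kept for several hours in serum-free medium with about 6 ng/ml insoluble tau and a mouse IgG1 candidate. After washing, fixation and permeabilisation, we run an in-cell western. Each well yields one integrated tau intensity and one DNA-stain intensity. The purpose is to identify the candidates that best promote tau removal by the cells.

Score candidates by how far they lower tau. A scanner measures tau taken in minus tau degraded. Fcγ receptor engagement favours lysosomal clearance and can cut staining by about half, whereas complexes lacking it still accumulate and can reach twice control. Sorting by strongest signal can therefore turn the ranking upside down.

1. Preincubate tau with 0.01–10 µg/ml antibody at 37°C for 30–45 minutes to form complexes. Reserve matched isotype, tau-only and untreated wells as references.
2. Set the duration from a time course, since lowering is measurable only when control tau comfortably exceeds background. Short exposures do not guarantee a pure uptake reading.
3. Probe a distant epitope with a non-mouse antibody to limit interference from the candidate.
4. Subtract untreated-well tau intensity and divide by DNA intensity to obtain S. Check viability and cell-free wells in parallel, because the scanner also counts dead cells and tau stuck to plastic.
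5. Compute R = S(candidate)/S(isotype) for each preparation. Advance candidates with the largest 1 − R over the dose range in three preparations.
6. Pair each hit with its effectorless variant, or pretreat from 1.5 hours beforehand with anti-CD16/CD32 titrated up to about 3 µg/ml. Weak signal could reflect masking or blocked entry, and recovery with the same variable domains weighs against masking.
7. Titrate chloroquine or bafilomycin A1 into antibody and tau-only wells, starting one hour before exposure. Recovery implicates lysosomes, but is no uptake score and cannot separate basal from antibody-driven breakdown.
8. Verify arrival in acidic compartments with pHrodo-labelled antibody on a suitable live-cell reader. Include antibody alone, which is also internalised. Assay tau depletion from the medium if you need to assess uptake.
9. Use steps 6–8 to establish the direction on this scanner, and again after changing cells, isotype or tau dose. The expected sizes rest on limited imaging evidence, and lost staining does not establish complete degradation or efficacy in animals.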